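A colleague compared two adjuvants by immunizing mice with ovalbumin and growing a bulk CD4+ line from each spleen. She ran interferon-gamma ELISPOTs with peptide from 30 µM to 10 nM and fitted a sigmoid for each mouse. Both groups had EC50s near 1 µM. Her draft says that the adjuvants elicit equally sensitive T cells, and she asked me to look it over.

The fits support that claim only for the majority of responding cells. A spleen line contains many clones, and a highly sensitive minority would hardly shift its midpoint. Those cells would appear as a low tail of spots, largely below her last dilution.

I suggested repeating the assay on equally expanded lines with similar specific-cell frequencies, continuing tenfold to 10 pM and including several peptide-free wells. She should decide beforehand to score each mouse by the lowest dose whose raw count is at least double background, with about five extra spots and the preceding doses also positive. A Mann–Whitney test then compares the adjuvants, with EC50 reported second.

One adjuvant might simply produce more responders, and twice the response can halve this endpoint at unchanged avidity. She therefore needs comparable backgrounds and a tail that survives dividing each curve by its maximum.

Support for this readout is limited, and her mice may show no tail. Repeated, deeper titrations would tell her whether the draft can stand.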